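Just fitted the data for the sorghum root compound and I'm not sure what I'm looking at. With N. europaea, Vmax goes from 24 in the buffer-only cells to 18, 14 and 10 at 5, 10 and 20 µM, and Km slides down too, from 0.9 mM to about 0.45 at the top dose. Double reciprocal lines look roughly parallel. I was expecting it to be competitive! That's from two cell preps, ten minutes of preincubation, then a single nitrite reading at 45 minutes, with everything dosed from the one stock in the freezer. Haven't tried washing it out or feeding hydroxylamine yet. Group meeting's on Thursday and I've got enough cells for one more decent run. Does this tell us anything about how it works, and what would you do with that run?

Not yet, if that stock is in DMSO. Around 0.1% can itself lower both Vmax and Km in N. europaea, and dosing from one stock raises the solvent with the compound, which a buffer-only control can't separate. The effect varies between labs, so work out your percentages and test it. At 0.1% or less, I'd expect it to explain only part of your drop.

Your pattern looks uncompetitive, with an apparent constant around 15 µM, but in whole cells that doesn't establish a binding mechanism. If it survives a solvent control, my first guess is a block downstream of ammonia monooxygenase, at hydroxylamine oxidation or electron transfer. Turnover-dependent inactivation could look similar in a single endpoint.

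I'd spend the run on full ammonium curves in duplicate, comparing buffer, solvent at your top-dose level, and 20 µM fresh compound in that same amount of solvent. Add old stock at saturating ammonium. Repeat the solvent and fresh stock treatments with about 1 mM hydroxylamine instead, adding 100 µM allylthiourea to silence the monooxygenase. Read nitrite at 0, 10, 20, 30 and 45 minutes, and include hydroxylamine in those standards and cell-free blanks. Then wash the ammonium-saturated cells twice, controls included, and reassay immediately.

Judge the compound against the solvent curve. Inhibition on hydroxylamine points downstream or to general damage, while a normal rate points to the monooxygenase or its electron supply. Progressive slowing without recovery suggests inactivation, although hydrophobic compounds can wash out poorly. If cells run short, drop the washout first, then hydroxylamine.

On Thursday, call it "apparently uncompetitive in whole cells" only if both parameters fall below the solvent control's. Show direct Michaelis-Menten fits with confidence intervals, since reciprocal plots easily look parallel.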